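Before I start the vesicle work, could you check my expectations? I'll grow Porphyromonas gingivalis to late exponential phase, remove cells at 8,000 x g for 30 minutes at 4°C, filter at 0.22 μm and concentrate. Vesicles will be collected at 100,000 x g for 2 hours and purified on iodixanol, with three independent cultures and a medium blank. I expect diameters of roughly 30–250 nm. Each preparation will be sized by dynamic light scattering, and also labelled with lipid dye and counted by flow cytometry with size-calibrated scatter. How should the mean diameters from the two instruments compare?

I'd expect dynamic light scattering to give the larger mean, provided your cytometer is sensitive enough to detect most of the vesicles.

The two instruments weight the population differently. Light scattering reports an intensity-weighted average, and scattering from small particles rises steeply with size, roughly as the fourth power of diameter for thin shells and the sixth for filled spheres. One 200 nm vesicle can therefore contribute as much as hundreds of 50 nm ones. It also measures hydrodynamic diameter, which includes surface polysaccharide and associated water. The cytometer counts each detected vesicle once, so abundant small vesicles pull its mean down. As a rough illustration, a preparation with a number mean of 70–90 nm could easily give a Z-average of 120–160 nm.

Would the first spin distort this? At 8,000 x g for 30 minutes, I'd estimate that a 100 nm vesicle sediments only some millimetres, in a tube or bottle many centimetres deep. Most small vesicles will stay suspended, although you'll lose some of the largest ones and any clumps, which the 0.22 μm filter trims anyway. More to the point, both instruments receive the same final preparation, so those losses can't create a disagreement between them. I'd keep the spin as it is.

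The size of the gap will depend on the cytometer's detection limit. Vesicles near 30 nm will probably be missed, which raises its mean, and a conventional instrument that sees only the largest vesicles could close or even reverse the gap. So report the Z-average with its polydispersity index, and the cytometry mean with its lower size limit and the refractive index used for calibration. With a sensitive cytometer, a consistently higher light-scattering value across your three cultures is just what a sound preparation of mixed sizes should give.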